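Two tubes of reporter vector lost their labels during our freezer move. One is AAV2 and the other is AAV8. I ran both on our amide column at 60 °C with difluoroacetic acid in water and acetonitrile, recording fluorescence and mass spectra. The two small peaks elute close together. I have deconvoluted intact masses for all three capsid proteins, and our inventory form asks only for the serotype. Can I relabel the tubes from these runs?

Yes, these runs suit that purpose. A hot amide-HILIC column causes trouble when fluorescence areas are used to count VP1 and VP2, because overlap assigns signal to the wrong protein. That measurement calls for about 25 °C. Your identification rests on masses, which remain distinguishable when proteins coelute, so 60 °C is fine.

Calculate the expected VP1, VP2 and VP3 masses for each serotype, allowing for the usual N-terminal processing and acetylation. Compare them with your observed masses, and relabel each tube once its proteins match one serotype within your instrument's tolerance.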